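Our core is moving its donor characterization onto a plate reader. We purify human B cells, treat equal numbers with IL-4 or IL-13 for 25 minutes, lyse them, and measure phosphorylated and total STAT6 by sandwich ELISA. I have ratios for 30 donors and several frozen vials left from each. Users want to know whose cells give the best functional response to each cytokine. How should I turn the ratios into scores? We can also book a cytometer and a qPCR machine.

Build the scores from CD23 induction after a day of culture, and report your ratios alongside them. Donors make differing amounts of IL-13Rα1-LOR1a, a shortened receptor that lets STAT6 become phosphorylated but interferes with the full-length receptor's later effects. An ELISA can consequently flatter a poor responder just as phospho-flow can. Normalizing to total STAT6 won't correct this, and surface receptor staining sees both forms.

1. Pilot a few donors at 24 and 48 hours, using several doses around 20 ng/mL. Pay particular attention to IL-4. If almost every cell becomes CD23-positive, use less cytokine or score background-subtracted median CD23 fluorescence.

2. Thaw the full panel and purify B cells by negative selection. Give each donor an IL-4 culture, an IL-13 culture and an untreated culture. Use separate aliquots for a 30-minute pSTAT6 measurement.

3. Harvest the cultures together, at about 24 hours unless the pilot favors longer. Save cells for RNA, and stain the rest for viability, CD19 and CD23.

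4. For each cytokine, take the CD23-positive percentage of live B cells and subtract the percentage in that donor's untreated culture. Rank on this number. Don't substitute a day-zero control, because initial CD23 differs widely and drops quickly during incubation.

5. Confirm the top and bottom donors using another vial.

6. Graph the scores against the ELISA ratios. High phosphorylation with little induction points to a downstream defect. When both are low, check cell quality too.

7. Investigate mismatches with isoform-specific RT-qPCR for the truncated and full-length transcripts. Use the RNA from step 3, since their ratio changes in culture.

The donor evidence is small and concerns IL-13, while support for IL-4 comes from an engineered cell line. IL-4 can bypass IL-13Rα1 through the common gamma chain receptor, so its mismatch may be smaller, which your graph will let you judge. Tell users that these scores are not established predictors of allergy or IgE secretion.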